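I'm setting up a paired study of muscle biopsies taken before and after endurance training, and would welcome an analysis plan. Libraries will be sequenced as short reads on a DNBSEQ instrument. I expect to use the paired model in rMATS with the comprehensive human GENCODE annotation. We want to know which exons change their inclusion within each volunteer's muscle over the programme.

The standard approach is to load the whole annotation and trust small P values, but a small P does not establish that an event's structure exists. rMATS builds candidates from annotated isoforms, including unexpressed ones, and this can add both real and false significant calls. The false ones might be picking up changing reads shared with expressed isoforms, or might be real junction changes assigned the wrong exon boundaries.

I wouldn't assume a size for this effect in muscle. Keep your alignments and paired model fixed, and add a run using only isoforms expressed before or after training. Match the outputs by coordinates and select about 20 significant events exclusive to comprehensive GENCODE. Examine split reads over all their defining junctions, checking both inclusion junctions for cassette exons. Be generous about what counts as expressed, since removing expressed isoforms costs real events.

If the exclusive calls are scarce or convincing, stay with the comprehensive run. If many lack support, report only events for which you have verified both paths, and confirm the key exons by RT-PCR.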